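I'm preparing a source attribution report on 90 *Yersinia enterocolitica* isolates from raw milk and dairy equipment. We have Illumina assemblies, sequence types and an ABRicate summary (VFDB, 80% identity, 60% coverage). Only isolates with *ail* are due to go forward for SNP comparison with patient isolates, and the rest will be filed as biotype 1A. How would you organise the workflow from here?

Hold off on filtering, because that summary could exclude every isolate you meant to compare. With those settings, *ail* can go undetected in all *Y. enterocolitica* carriers, although other virulence genes and the *Y. pseudotuberculosis* version show up normally.

Start by adding a confirmed *ail*-positive biotype 2/3 or 4 genome to an otherwise identical run. No hit means you cannot use that column. The evidence for this failure covers just one database version, so this control tells you about your own installation. Look up which species supplied its *ail* entry too.

Then build your shortlist from Bakta annotations. Align each candidate to a *Y. enterocolitica* reference, with thresholds that accept known carriers and reject non-carriers and OmpX. Check the list against your sequence types. An excluded isolate with *ystA* or virulence plasmid genes may be a missed carrier.

Now run the SNP comparison, documenting the database version, cutoffs and controls behind the selection. Assign biotypes separately, because some 1A strains carry *ail*, and lacking it does not establish harmlessness.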